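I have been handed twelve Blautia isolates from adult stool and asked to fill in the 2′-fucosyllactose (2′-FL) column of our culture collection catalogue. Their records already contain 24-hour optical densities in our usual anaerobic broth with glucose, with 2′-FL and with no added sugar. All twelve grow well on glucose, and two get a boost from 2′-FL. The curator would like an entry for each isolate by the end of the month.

The natural move is to enter two positives and ten negatives. But glucose needs none of the extra enzymes or transporters that 2′-FL does, so that control cannot vouch for the broth. Clostridia that look inactive in Reinforced Clostridial Medium can consume 2′-FL in yeast-Casitone. The evidence is narrow and may not extend to Blautia, so my ten are undetermined until I check.

I will run our broth beside yeast-Casitone for 48 hours with 1% 2′-FL, giving each no-sugar, glucose, uninoculated and known-user controls. Every supernatant goes onto thin-layer chromatography beside 2′-FL, lactose and fucose, and I will measure acids too.

Sugar loss with extra growth or acid in either broth earns a positive entry, stating medium and extent. Intact sugar in both, while the known user consumes it, earns "use not detected".

Before trying a third broth, I will search the negatives for an intact GH95 fucosidase gene, then for a secretion signal and a fucosyllactose transporter. GH95 with either feature keeps the medium under suspicion. An intracellular enzyme with no transporter does not.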